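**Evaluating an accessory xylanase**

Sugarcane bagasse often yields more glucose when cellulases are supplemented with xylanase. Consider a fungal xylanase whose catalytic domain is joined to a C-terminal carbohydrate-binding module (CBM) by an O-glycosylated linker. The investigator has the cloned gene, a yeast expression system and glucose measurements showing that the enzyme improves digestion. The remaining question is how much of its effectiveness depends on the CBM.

Answering this requires two truncations. Removing only the CBM exposes a linker that can leave the enzyme less effective on biomass than the catalytic domain by itself. The CBM may then appear several times more valuable than it does against the bare domain. Nonspecific linker binding is one unproven explanation.

**Design the proteins.** Express the full enzyme, a form ending immediately before the CBM, and the domain alone in the same host. For the last, identify the final catalytic-domain helix in a model or homolog. Place the stop a few residues downstream, before the Ser/Thr-rich region. Cutting even slightly inside the domain can lower the melting temperature by several degrees.

**Characterize them.** Choose a hydrolysis temperature well below the lowest measured melting temperature, and extend the shortest form if it proves unstable. Determine molar activities on both xylan and bagasse. A stable protein that excels on xylan can still be the poorest on biomass, so load by moles instead of activity units.

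**Compare at equal yield.** Hold the cellulases and incubation time constant while varying each xylanase at least a hundredfold, with plenty of low doses. Interpolate the dose D needed for a common glucose yield. Use several targets and estimate uncertainty, because dose ratios become unreliable near a plateau.

**Report two ratios.**

Net benefit = D(domain alone)/D(full enzyme)

Linker effect = D(domain plus linker)/D(domain alone)

Multiplied together, they give the result of a simple CBM deletion. A linker effect near one means that the controls agree. When it is clearly larger, make the net benefit the headline figure and show both. Neither isolates the CBM perfectly, because freeing a linker's end may change its behavior.

Support for the penalty is limited and varies among laboratories. Some linkers may help, and short or unglycosylated ones may pose no problem. High solids can also diminish CBM benefits. Verify the ratios with your own substrate, cocktail and solids content.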